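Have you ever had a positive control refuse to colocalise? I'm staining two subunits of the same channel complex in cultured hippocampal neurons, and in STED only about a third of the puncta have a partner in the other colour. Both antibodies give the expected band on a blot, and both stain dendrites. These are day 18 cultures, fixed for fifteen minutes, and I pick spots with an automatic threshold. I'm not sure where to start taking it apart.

This is a common result in STED, and my best bet is incomplete labelling, made worse by thresholding. Each punctum may hold only a few channels, so an antibody can easily miss it.

Start by staining one subunit with its primary and a mixture of two differently coloured secondaries. If that also pairs poorly, look at detection and analysis. If it pairs well, suspect the primaries or the biology.

- Epitopes may be masked, especially at mature synapses. Titrate both antibodies and compare your fixation with 5 to 10 minutes in 2 to 4% formaldehyde, or 5 minutes in methanol at −20 °C. Stain each alone too, in case they block each other.
- The analysis may be missing partners. Look for dim signal beneath unpaired spots, vary the threshold, and match centres within about 50 to 80 nm, since antibodies add separation. Use a shifted image as the chance baseline, and check registration with beads.
- Some puncta may be nonspecific, because a clean blot doesn't validate staining. Knockdown is the best test.
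- Some subunits may be unassembled or have other partners. Score pairing in both directions, and try surface labelling if the epitopes are extracellular.

If pairing stays low but well above chance, the association can still be real. Use a doubly tagged single protein as your technical positive control instead.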